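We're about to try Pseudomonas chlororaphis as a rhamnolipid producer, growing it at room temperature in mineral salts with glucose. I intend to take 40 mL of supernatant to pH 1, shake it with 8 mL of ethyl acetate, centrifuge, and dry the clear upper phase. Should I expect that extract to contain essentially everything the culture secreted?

Most people would worry that the molecules will stay charged and remain in the water, but at pH 1 their carboxyl groups will be protonated. I'd look instead at your keeping only what stays clear after a spin. Anything associated with clumps drops out of such a measurement, which then understates the whole. Mouse brain with loose amyloid plaques can rank highest for soluble aggregates after a moderate spin and lowest after a hard one, probably because plaque fragments sediment.

Your clumps would collect between the liquids. In P. putida supernatant, pH 1 produces a heavy interphase, probably protein that traps rhamnolipid, and far less reaches the solvent than the 98% or more leaving the water. I suspect your extract will fall short too, making the organism seem a weak producer, but that needs checking.

Choose the pH that minimises this layer. For P. putida in minimal medium it is about 3, with losses on either side. For yours, compare triplicates at pH 1, 2, 3, 4 and 5. Measure rhamnolipid mass in the starting supernatant and each organic phase by HPLC, and use whichever pH gives the best recovery and cleanest boundary.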